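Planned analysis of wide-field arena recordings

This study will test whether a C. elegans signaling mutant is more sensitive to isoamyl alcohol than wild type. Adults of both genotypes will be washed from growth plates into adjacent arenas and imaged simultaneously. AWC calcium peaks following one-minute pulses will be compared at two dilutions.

Each genotype will be recorded both fed and after a food-free hold. Freshly fed wild-type adults lack an evident removal peak, in our view through an effect of nutritional state, whereas starved adults respond. A mutant that merely escapes this suppression could appear hypersensitive. Because laboratories report differing results, we will first compare fed and starved wild type in our arenas, trying several holds. Time off food, arena time included, will be matched between genotypes. We will pursue greater sensitivity as the explanation if the mutant's advantage persists after starvation.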